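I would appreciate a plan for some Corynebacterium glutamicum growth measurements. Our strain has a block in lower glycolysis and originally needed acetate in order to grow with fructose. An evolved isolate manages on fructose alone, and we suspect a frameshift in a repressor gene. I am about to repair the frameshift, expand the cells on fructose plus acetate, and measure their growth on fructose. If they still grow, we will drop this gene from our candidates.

You could end up discarding the right gene. Many mutations can break a repressor again, and fructose in the starter can enrich those mutants before measurement begins. Keep the acetate, but from recovery onward replace fructose with another sugar entering above the block, perhaps ribose. That choice is untested, so compare alternatives for growth of both strains, retention of the parent's phenotype, and minimal escape. Wash about eight independent starters, follow each on fructose for at least five days, and sequence the whole repressor gene wherever growth appears.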